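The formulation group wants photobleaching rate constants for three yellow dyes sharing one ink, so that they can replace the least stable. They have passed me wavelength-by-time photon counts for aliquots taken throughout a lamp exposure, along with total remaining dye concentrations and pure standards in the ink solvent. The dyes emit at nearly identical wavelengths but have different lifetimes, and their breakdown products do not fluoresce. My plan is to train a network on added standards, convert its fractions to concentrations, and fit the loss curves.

Those rates will only be as sound as the fractions. If I normalize each matrix with a single number, the network can identify dyes by fine spectral details. Real ink may distort those details, and the distortion could drift as the ink fades and reabsorbs less light. I might fit a smooth curve to that drift and condemn the wrong dye, with no warning from synthetic validation.

I will therefore make the input depend on how each channel decays. After subtracting background and cropping at the peak, I will build M = Σ f_k P_k, with f_k the fractions and P_k the standards per unit concentration at equal exposure. Then comes the decisive part: I cut the faint channels, which would contribute amplified noise, and divide every other channel by its own peak height. One channel selection must serve for training and all aliquots, including the most faded.

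I cannot assume this lightly tested approach works in ink. Before fitting any kinetics, I will prepare known blends mimicking early and late aliquots and see which normalization recovers them.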